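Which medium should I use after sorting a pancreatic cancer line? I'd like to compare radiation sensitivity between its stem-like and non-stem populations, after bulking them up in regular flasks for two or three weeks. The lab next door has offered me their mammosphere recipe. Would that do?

Begin with complete medium containing 10% serum. With attached mammary HMLER cells, it preserves both sorted phenotypes for about a month, while two weeks in mammosphere medium leaves the stem-like culture partly epithelial and the non-stem culture dead. Results vary by lab, and pancreatic cells may behave differently, so try both media side by side in flasks for 14 days. Check each population's viability, morphology and sorting markers against day zero. Go with complete medium if both stay alive and distinct. If nothing works, irradiate soon after the sort.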